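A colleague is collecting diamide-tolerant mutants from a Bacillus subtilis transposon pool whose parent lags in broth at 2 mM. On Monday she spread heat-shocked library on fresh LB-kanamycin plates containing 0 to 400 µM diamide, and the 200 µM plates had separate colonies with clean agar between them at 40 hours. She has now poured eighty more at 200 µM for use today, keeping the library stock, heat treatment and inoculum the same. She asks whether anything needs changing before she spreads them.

Nothing needs changing. Diamide selections run into trouble when a concentration that a liquid culture recovers from is carried over to agar. Scattered cells can fail at a small fraction of that concentration, probably because they cannot consume the compound collectively. Her 200 µM, however, was chosen on agar, with the same cells, pretreatment, antibiotic and plating density as the full screen. It already gives the discrete, satellite-free colonies she needs, and another titration would only repeat Monday's work.

She should carry on as follows.

1. Spread the plates today, keeping them out of the light, and incubate them as before.
2. Plate dilutions on kanamycin alone. Multiply the resulting colony-forming units per mL by the volume per plate in mL and by eighty to obtain the number of cells screened. The number of independent insertions may be smaller, since the pool contains siblings.
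3. Transfer colonies to diamide-free kanamycin plates at 16, 24 and 40 hours. Stop there, because extended incubation gives spontaneous mutants more opportunity to appear.
4. Grow each isolate overnight and add 10 µL to 200 µL of LB containing 2 mM diamide. Keep starting densities even, and give the parent at least three wells on every microplate.
5. Follow growth for 30 hours and note when each well reaches OD600 0.5. Shortlist isolates that beat the parental mean by more than one standard deviation, ordering them by the ratio of their time to the parent's. She should expect most picks to drop out here.
6. Locate the shortlisted insertions, construct clean deletions and compare these with the parent at several concentrations, as their order may shift with dose.

Deletions that hold up can be reported as diamide tolerant. Any claim about other oxidants would need its own assay.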